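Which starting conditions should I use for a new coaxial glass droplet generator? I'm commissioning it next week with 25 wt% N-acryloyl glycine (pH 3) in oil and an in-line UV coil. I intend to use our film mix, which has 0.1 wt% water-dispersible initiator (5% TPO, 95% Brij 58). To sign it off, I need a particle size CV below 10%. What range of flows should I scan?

Most people would load the film mix and start sweeping the oil rate, but with that much powder you're looking at a CV upward of 50%. Change the mix first, taking the powder down to 0.001 wt% and leaving the monomer at 25 wt%. An easy way is to blend one part of your film mix with 99 parts by mass of the same solution without initiator.

The cause hasn't been pinned down, but the best bet is that the Brij lowers interfacial tension enough to encourage jetting.

Then hold the aqueous stream at 60 µL/h and scan the oil from 2400 to 3600 µL/h. That should put you near 5%. Going to 4800 gives around 15%, which would fail your specification.

Size the coil for about 20 minutes of light. Even this little initiator gets past 90% conversion in that time, though your lamp and oil could behave differently, so put some product under a microscope. If there's debris, increase the residence time and watch for fused beads. Commission it at 0.001 wt%.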